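Why would a permanent, harmless edit fade from a culture? I've been reading that it can after polyethylenimine transfection, probably because the edited cells took up the most toxic reagent and their neighbours overtake them.

Yeast living on two overlapping halves of an essential gene drift too. One night without selection can bring back full-length protein, probably through recombinants that grow faster. Both cultures seem to fill with their least handicapped members.

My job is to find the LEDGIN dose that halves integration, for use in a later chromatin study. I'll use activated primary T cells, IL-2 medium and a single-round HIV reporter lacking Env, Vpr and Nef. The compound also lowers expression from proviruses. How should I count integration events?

My cells will also be dividing under unequal handicaps, so the sooner one class falls behind, the less a final count says about the start. Expressing cells appear to be the laggards, like the heavily transfected ones, despite the deleted genes. Silent carriers are spared, like the recombinant yeast. If I waited a week for unintegrated DNA to clear, my untreated baseline would shrink, flattening or reversing the curve, and I would choose too high a dose.

The yeast can be kept under marker selection, but selecting infected cells would distort the very number I want. I'll rely on timing, with nested Alu-LTR qPCR around day 3, normalized to a single-copy gene. I'll choose the dose giving half the vehicle count, then reassay around day 7. Better retention at higher doses would signal selection.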